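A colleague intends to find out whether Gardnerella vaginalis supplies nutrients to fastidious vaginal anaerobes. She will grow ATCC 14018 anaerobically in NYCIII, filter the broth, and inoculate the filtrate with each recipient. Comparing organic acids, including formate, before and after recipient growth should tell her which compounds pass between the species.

Change the donor to UPII 315-A. It secretes formate, and at least one vaginal anaerobe takes that formate up from its spent medium. ATCC 14018 contributes no detectable formate, so the present design could overlook a real exchange despite using the type strain.

Before adding recipients, verify that the donor has grown well and that its filtrate contains more formate than uninoculated NYCIII. The measurements before and after recipient growth can stay as planned. Proceed with verified UPII 315-A filtrate.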